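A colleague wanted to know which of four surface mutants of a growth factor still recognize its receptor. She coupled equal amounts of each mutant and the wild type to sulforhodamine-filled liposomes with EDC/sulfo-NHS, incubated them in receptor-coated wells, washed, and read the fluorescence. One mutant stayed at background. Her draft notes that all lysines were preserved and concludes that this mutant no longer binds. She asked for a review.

Repeat the comparison with every protein anchored through the same single site. Put an Avi-tag on the wild type and each mutant, at a terminus away from the receptor-binding face. Biotinylate with BirA, remove free biotin, and confirm near-complete labeling by a neutravidin gel shift. Load portions of one neutravidin-liposome batch, titrating from about 1–4 nM protein at 1 µM total lipid. Compare at equal molar loading, no higher than the signal peak, with blocker-only wells for each protein.

Preserving the lysines does not make the original conjugates comparable. A few other substitutions can silence a protein that still binds, probably because less of it couples or its binding face ends up hidden. How often this happens is unknown, and adding more protein may not help.

Meanwhile, test the existing conjugates on a polyclonal antibody. Weak capture suggests poor loading, while good capture leaves both misorientation and real loss open. Until retagging or SPR with free protein settles it, the draft should say only that this conjugate did not bind detectably.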